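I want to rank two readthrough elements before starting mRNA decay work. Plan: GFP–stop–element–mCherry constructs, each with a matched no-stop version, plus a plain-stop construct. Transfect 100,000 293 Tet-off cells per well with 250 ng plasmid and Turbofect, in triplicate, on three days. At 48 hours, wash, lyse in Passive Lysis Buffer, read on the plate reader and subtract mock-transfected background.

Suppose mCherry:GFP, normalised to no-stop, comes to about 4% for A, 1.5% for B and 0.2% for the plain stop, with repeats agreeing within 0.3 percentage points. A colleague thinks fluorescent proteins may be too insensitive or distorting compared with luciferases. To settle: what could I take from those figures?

I'll start with sensitivity, since fluorescent proteins have more background than luciferases. What matters is whether that background is large beside the differences being measured. Transfected 293 cells express strongly, washing removes fluorescent medium, and mock subtraction handles the remaining autofluorescence. The figures themselves show the noise: repeats agree within 0.3 percentage points, while A and B differ by 2.5 points and B exceeds the plain stop by 1.3. Sensitivity is adequate for both elements, although the plain stop's 0.2% is too close to the noise to be a precise value.

Then I wonder about distortion. mCherry matures more slowly than GFP, and the element's peptide could affect folding or stability. However, each matched no-stop construct makes essentially the same fusion as its readthrough product, so these effects largely cancel. Energy transfer cancels less completely, because it can dim GFP in the no-stop fusion while most GFP from the test construct is unfused. That might lower the estimates by roughly 10 to 30%, in the same direction for both elements. Erasing the ranking would take a 2.7-fold differential bias, which is implausible from this mechanism.

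Could the red signal arise without readthrough? GFP bleed-through and initiation within mCherry would also appear in the plain stop, which limits their combined contribution to about 0.2%. An element-specific promoter or splice site is conceivable, but nothing here suggests one, and luciferase reporters would share that vulnerability.

I would take the figures as showing that A gives more readthrough than B, at about 4% versus 1.5%, or roughly two-and-a-half to three times as much. Both are clearly above the plain stop, which I would report as at or near the detection floor without calculating fold increases over it. That is a sound ranking for starting the decay work, and I see no need to switch to luciferases.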